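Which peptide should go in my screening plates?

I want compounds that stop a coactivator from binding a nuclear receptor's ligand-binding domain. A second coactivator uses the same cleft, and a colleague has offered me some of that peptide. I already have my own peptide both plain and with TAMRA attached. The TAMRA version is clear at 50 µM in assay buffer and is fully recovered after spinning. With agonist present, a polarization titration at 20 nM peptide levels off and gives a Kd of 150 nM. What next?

Best answer: Keep your own TAMRA peptide as the tracer. That choice matters most, and your measurements already support it.

Labeling a different partner helps when the dye makes your peptide insoluble, or when it binds so weakly that most of it stays free. Weak binding forces you to add protein, which wastes material and makes inhibitors look weaker. Your labeled peptide survives centrifugation and binds tightly, so a switch would only add work.

1. Keep the construct, buffer and agonist concentration from your titration, since your Kd applies to those conditions.

2. Calculate total protein from P = Kd × f/(1 − f) + f × L. With the bound fraction f at 0.5 and total tracer L at 20 nM, you need 150 + 10 = 160 nM receptor.

3. Titrate your plain peptide to roughly twenty times its expected inhibition constant. If it binds like the labeled version, that is about 3 µM. Require a sigmoidal fall toward the polarization of tracer alone. This is your positive control.

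4. Fit the full competitive equilibrium to get its affinity. The IC50 will overstate the inhibition constant.

5. Check the affinity without a label, for example by calorimetry. Methods can disagree severalfold, so keep setting working concentrations from your polarization curve.

6. Repeat the binding and displacement curves in your screening plates at the final DMSO concentration. Adjust the protein if the Kd moves.

7. Run the screen with tracer-only wells, wells with receptor and tracer, and wells that also contain excess plain peptide.

8. Confirm hits by pull-down with your coactivator. They may also block the second coactivator, since it shares the cleft, so test that separately if selectivity matters to you.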